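Weighing out a protein is meant to tell you the dose. But the calf thymus powder traditionally used as histone H3, a DNA-packaging protein, can consist mostly of related histones that purify alongside it. The balance counts them all.

Calipers can be just as undiscriminating. In mice fed fish oil, a drug can deplete a tumour's cancer cells without measurably shrinking it, probably because fluid and dead tissue fill the space. In each case the whole is named after one ingredient, which then seems more plentiful than it is.

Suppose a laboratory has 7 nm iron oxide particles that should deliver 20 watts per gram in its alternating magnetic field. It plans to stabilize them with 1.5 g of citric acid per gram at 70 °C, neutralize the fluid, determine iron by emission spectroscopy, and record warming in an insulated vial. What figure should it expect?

Here the spectrometer is the balance, and working magnetic cores are the H3, or the living cancer. The filler comes from a particular piece of chemistry: warm citric acid eats into the particles, producing dissolved iron and specks below about 3 nm. These yield almost no heat and often hold half the iron. Expect something nearer 10 watts per gram, even if the surviving cores are unimpaired.

The share varies by batch, so doubling the answer won't do. The heating power should be divided by magnetic mass, measured in the finished fluid. Sweep a frozen sample to 5 T in a magnetometer, remove the background, and extend the straight high-field portion back to zero. That spontaneous moment, divided by the specific magnetization for the core size found after treatment (roughly 50 A·m²/kg at 7–8 nm), gives the mass, with total iron kept as a cross-check.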